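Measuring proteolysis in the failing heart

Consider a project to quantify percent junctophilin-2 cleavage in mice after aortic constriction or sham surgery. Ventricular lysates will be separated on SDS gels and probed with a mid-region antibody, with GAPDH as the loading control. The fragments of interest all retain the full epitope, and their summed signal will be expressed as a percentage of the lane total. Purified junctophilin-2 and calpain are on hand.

The mid-region antibody is the detail that deserves attention. In calpain digests of purified junctophilin-2, an antibody to this region shows the intact protein and largest fragment strongly, yet gives weak bands for shorter products that contain its epitope and are evident with Coomassie. Should the same hold in ventricular lysate, the proposed percentage would understate cleavage. GAPDH cannot correct differences between forms within a lane, and if the cause is unequal antibody binding, even flawless transfer would leave the error in place.

The essential safeguard is a comparison with a measurement that needs no antibody.

First, treat purified protein with 0.01, 0.1, 1 and 10 U/ml calpain, and select a digest containing both intact protein and products. Assign the bands using mass spectrometry and antibodies to the N terminus, middle and C terminus.

Second, load several dilutions of that digest on paired gels, one for Coomassie and one for blotting under the conditions intended for the hearts. For each form, estimate relative moles as stain intensity divided by sequence-calculated mass. Compare fragment-to-intact ratios between the gels. Where they match, raw fractions are acceptable.

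Third, where they differ, attempt a correction:

Response factor = digest blot signal / relative moles

Corrected amount = heart band signal / response factor

Percent cleavage = 100 × corrected fragments / (corrected fragments + corrected intact)

Such factors remain tentative until they reproduce the stain-based composition of a separately prepared digest. A fragment near background calls for another antibody. A C-terminal one is a sensible candidate, since an antibody to that end finds the same C-terminal products as antibody-independent methods, although its ratios need the same check.

Finally, before declaring any fragment absent, confirm that it can be seen in denatured heart lysate spiked with digest.

For these hearts, publish percentages only after validation. Until then, report each band's change between sham and failing animals, and score missing bands as inconclusive.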